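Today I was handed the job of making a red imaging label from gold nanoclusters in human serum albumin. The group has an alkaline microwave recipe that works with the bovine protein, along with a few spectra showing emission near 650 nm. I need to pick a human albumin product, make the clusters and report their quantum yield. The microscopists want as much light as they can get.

My first instinct is to buy defatted albumin and use it straight, since it is clean and unfolds readily. But hot alkali unfolds bovine albumin about equally either way, and its bound fatty acids make the clusters a little brighter. They may stiffen the surroundings or lower their polarity, though that is unproven.

With defatted bovine protein, restoring six palmitic acids per molecule adds about a quarter to the yield, even just after synthesis. I cannot assume that for human albumin, so I will build in a test.

1. I will insist on at least 98% purity, which should matter most. Non-defatted protein is my default, and I will get defatted protein for supplementing.

2. For each, I will mix 1 mL of 40 mg/mL albumin with 1 mL of 10 mM chloroauric acid for 90 seconds. I will add 0.2 mL of 1 M NaOH, stir another 90 seconds, microwave for 10 seconds at 150 W, and let it rest for 20 minutes.

3. I will immediately quarter the defatted batch. Palmitic acid mass is equivalents × protein mass × 256/66,400, as the two albumins weigh nearly the same. For 0, 1, 2 and 6 equivalents, my 10 mg portions need 0, 2.6, 5.1 and 15.4 µL of 15 mg/mL ethanolic stock. I will bring each, plus a non-defatted portion, to 15.4 µL of ethanol.

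4. I will keep everything at 4 °C and read on day four, when undialyzed bovine preparations peak. They fade by half within about a month.

5. I will excite dilute samples at 280 nm and integrate the red band, leaving out protein emission. Then QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)², with I for integrated emission, A for absorbance, n for refractive index and r for tryptophan.

If yield climbs with dose and passes my default, I will adopt the supplement. That trend would convince me more than a small gap between bottles.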